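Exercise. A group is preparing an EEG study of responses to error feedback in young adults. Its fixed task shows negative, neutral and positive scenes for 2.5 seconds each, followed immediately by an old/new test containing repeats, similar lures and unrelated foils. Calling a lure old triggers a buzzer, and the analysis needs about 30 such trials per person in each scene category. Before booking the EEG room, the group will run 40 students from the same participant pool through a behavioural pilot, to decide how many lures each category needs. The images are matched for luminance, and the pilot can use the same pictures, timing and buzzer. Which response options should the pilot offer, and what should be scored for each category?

The pilot has to predict how often a person will hear the buzzer after a lure in each scene category. That depends on memory, but also on how willing people are to say old under the rules of this particular task.

With similar lures, it is tempting to offer old, similar and new, as is common when measuring mnemonic discrimination. However, the EEG task is fixed at old and new. A similar button would absorb some responses that would otherwise be old, and there is no dependable way to reassign them afterwards. Confidence ratings would also alter the pace and possibly the decision, without helping to count trials.

The same reasoning applies to scoring. Subtracting false alarms to foils, or calculating a sensitivity index, would remove response bias. Yet if negative scenes simply make people readier to say old, the extra errors still trigger buzzers, so that bias belongs in the estimate.

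The buzzer may make people more cautious as the session continues, but the pilot includes it and should capture much of that. Luminance is matched, the participant pool is the same, and any differences in lure difficulty will carry over with the pictures. Forty students should be adequate for planning, although the average alone would leave many individuals short.

The pilot should therefore offer only old and new, with identical instructions, timing and feedback. For each person and category, score the uncorrected proportion of all presented lures called old. Set each category's lure count from a rate near the low end of participants, such as the tenth percentile, and as a precaution allow for trials lost to EEG artefacts. For illustration, a rate of 0.25 with 80 percent of trials retained requires 150 lures to yield about 30 usable errors. I am very sure about the response options and the score, and less sure of the final counts if they make the test much longer than the pilot.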